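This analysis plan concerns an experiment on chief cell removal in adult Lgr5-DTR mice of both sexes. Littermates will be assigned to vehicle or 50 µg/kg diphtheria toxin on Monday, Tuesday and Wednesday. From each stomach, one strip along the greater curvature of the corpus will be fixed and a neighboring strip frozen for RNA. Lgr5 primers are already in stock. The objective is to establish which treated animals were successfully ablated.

**Primary endpoint.** Ablation will be judged by loss of cells immunostained for gastric intrinsic factor (GIF). No animal will be excluded because its Lgr5 fails to decrease.

**Rationale.** Lgr5 reflects niche signaling as well as cell identity. Removing chief cells raises stromal Rspo3, which probably drives Lgr5 expression in the surviving gland and isthmus. Over three days of dosing, this can erase the entire expected decline, leaving qPCR near control levels when chief cells are almost absent. In situ hybridization also detects the induced transcripts. Requiring a decrease in either assay could discard well-ablated mice.

**Procedure.**

1. Tissue will be collected on Thursday, 24 hours after the final injection. Markers begin to reappear by the third day, and recovery can finish within a week.
2. Sections will be stained for GIF and Ki67, together with GSII lectin.
3. A blinded scorer will count GIF+ cells per vertically sectioned gland in matched regions. GIF+GSII+ cells will be recorded separately as possibly transitional or regenerating.
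4. Depletion for each mouse will equal 1 − (its GIF+ cells per gland ÷ the vehicle mean).
5. Success will require near-complete loss of basal GIF+ cells, with that compartment preserved in controls. Because no cutoff has been validated, ours will be fixed beforehand from a pilot, starting from 80–90%.
6. Histology must confirm that chief cells are missing, since lost staining alone does not establish death. Increased Ki67 in adjacent cells, reduced Gif mRNA and increased Rspo3 mRNA will count as supporting evidence.

**Interpretation.** Unchanged Lgr5 alongside these findings is compatible with success. An intact GIF+ compartment will be treated as failed ablation.

**Uncertainty.** The evidence for compensation is limited, and laboratories have had mixed results. The pilot will therefore track Lgr5 alongside GIF counts over several harvest times to check how it behaves in our colony.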